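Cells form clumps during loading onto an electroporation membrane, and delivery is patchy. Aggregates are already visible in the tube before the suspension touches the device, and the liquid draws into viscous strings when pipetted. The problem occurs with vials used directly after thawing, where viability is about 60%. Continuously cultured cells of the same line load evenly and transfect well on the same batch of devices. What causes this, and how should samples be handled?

The cause is almost certainly genomic DNA released by cells that died during freezing and thawing. It forms the viscous strings and traps live cells in clumps, which cover the membrane unevenly and give patchy delivery.

The best fix is to culture thawed cells for two or three days, ideally through one passage, and use them once viability is above about 90%.

If they must be used the same day, thaw quickly, dilute gradually into warm medium and spin at 200 to 300 g for five minutes. Resuspend in DNase I at about 100 µg/ml, in an EDTA-free buffer containing magnesium and calcium, and leave for 15 minutes at room temperature. Loss of the stringiness confirms the diagnosis. If the first pellet will not disperse, include DNase in the thaw medium too. Rest the cells for an hour or two if possible, then wash twice, because residual DNase can degrade plasmid cargo. Pass them through a 40 µm strainer, recount live cells and load promptly. Straining alone is insufficient, as the DNA catches cells again.

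Dead cells still occupy pores, so add a dead-cell removal step if delivery stays poor. A viability of 60% also justifies reviewing the freezing procedure: bank healthy log-phase cells, cool at about 1°C per minute, and store in liquid nitrogen.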